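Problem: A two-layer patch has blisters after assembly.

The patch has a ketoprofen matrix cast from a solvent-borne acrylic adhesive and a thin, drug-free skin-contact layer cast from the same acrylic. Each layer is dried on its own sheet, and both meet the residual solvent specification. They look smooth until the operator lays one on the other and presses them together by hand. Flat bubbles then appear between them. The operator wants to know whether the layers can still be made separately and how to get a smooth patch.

Keep making the layers separately, and join them with a roller. Bubbles that first appear when two smooth, dry sheets meet are most likely trapped air.

Separate preparation does cause trouble when the skin-contact layer is a two-part silicone gel. Once cured, that gel bonds poorly to acrylic and can stay on the skin at removal, so it should be spread as a liquid and cured on the dried matrix. Here, both layers are the same pressure-sensitive acrylic. They remain tacky after drying and merge under pressure, so ordinary lamination is appropriate.

1. Let both sheets cool to room temperature, and inspect them for dust, creases and bare spots.
2. Secure the matrix on a flat surface with its adhesive facing upward. Remove any protective liner just before joining.
3. Align one edge of the skin-contact layer with the matrix, adhesive to adhesive. Hold the rest of the sheet clear.
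4. Advance a rubber roller slowly from that edge, letting the layers meet only under the roller. This step matters most, because it gives air a way out. Laying down the whole sheet at once seals in pockets that later pressing cannot easily remove.
5. Leave the laminate flat, for example overnight, so that the bond can build. Then cut the patches.
6. Inspect them under angled light. Press several onto a test surface and peel them off to confirm that they come away whole.
7. Run the usual drug content and release assays. Use a consistent interval after assembly, since drug will migrate into the initially drug-free layer.

If bubbles persist, check for a nicked roller, uneven pressure or slack in the upper sheet. A speck at the center of a bubble points to dust, so clean the work area before trying again.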